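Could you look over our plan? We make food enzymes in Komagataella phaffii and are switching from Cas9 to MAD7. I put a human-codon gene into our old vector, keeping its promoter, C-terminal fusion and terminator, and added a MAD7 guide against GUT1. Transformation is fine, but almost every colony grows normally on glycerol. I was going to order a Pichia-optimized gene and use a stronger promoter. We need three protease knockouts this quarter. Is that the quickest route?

Healthy, unedited colonies arise when cells take up the selectable plasmid but too little active nuclease reaches the target. Your retained fusion probably includes the SV40 nuclear localization signal. Although adequate for Cas9, it can hold MAD7 about tenfold below what the yeast's own Set7 signal allows. Your proposed order leaves that untouched, and host optimization can make both edits and transformants disappear. Excess nuclear enzyme might be toxic, though this is untested, so hold off on the promoter too.

1. Change the signal first. Your reading frame should comprise the start codon, human-codon MAD7, a single C-terminal Set7 signal and the stop codon. Don't assume that extra copies would help.
2. Run your present vector alongside it. If you can, add two other human-codon genes, each with both signals. Synonymous versions can differ severalfold, and recoding can even reverse which signal is better, so select the pair together.
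3. Use the scaffold that the developer intended for E. coli, with a ribozyme on each side. Expect at most a modest benefit over the yeast scaffold.
4. Design two or more 21-nucleotide spacers per target, as some will be inactive. Use protospacer adjacent motifs that start with three thymines, and skip those starting with cytosine.
5. Compare constructs with the same GUT1 guide. Take 40–70 colonies at random from each, score poor growth on glycerol, and record total transformants as a warning of possible toxicity.
6. Test the winner on your protease genes. The preference for Set7 rests on one guide, locus and promoter, so this check matters. For a disruption frequency p, screening ln(0.05)/ln(1−p) colonies gives 95% odds of a hit, which means 14 colonies at 20%.
7. Confirm frameshifts by sequencing, because around a third of MAD7 edits can keep the frame.

Even a good MAD7 vector may miss most genes when you try only one guide and a handful of colonies. If your license and target sites permit it, Cas9 is safer for this deadline.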